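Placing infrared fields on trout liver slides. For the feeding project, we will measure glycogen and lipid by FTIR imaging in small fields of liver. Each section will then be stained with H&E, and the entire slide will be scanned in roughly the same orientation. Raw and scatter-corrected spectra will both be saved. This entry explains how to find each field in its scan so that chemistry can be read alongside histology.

A search by plain mutual information (MI) can place a small clustered image in a large background area, even when background has its own class. As a precaution with liver, try restricted mutual information (RMI), which softly penalizes tissue–background pairings.

1. Resize the scan to the infrared pixel size, so that paired pixels cover equal areas.

2. Give background label 0 in both images, since the penalty depends on these masks. Select glass-colored pixels in the scan, and threshold integrated absorbance in the raw spectra. Resonance Mie correction makes background look strongly absorbing, so mask before applying it.

3. Cluster the tissue with k-means++, starting at eight spectral and ten stain clusters. The counts can differ because tissue correspondences are left free.

4. Score each placement as RMI = MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25. Compute MI over all labels, including 0. The fraction of pixels with 0 in exactly one image is m, and the fraction with 0 in both is b. Use a single logarithm base so that the terms are comparable, and set the last term to zero when b = 0 to avoid dividing by zero.

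5. Find the maximum. To save time, score a coarse grid and keep halving the spacing around the best candidates. Register the field against itself, and use the peak width for each parameter as its starting spacing. With orientation and scale roughly matched, search within ±30° and scales of 0.8–1.2.

6. Register a few fields of known position at α = 0, which is plain MI, and at 0.25, changing nothing else. This matters because the penalty has no demonstrated advantage in isolation.

7. Act on the outcome. If only RMI fails, inspect the masks. If both fail, score the true position: search more finely if it beats the returned one, and otherwise revisit masks, clusters, or field size. If RMI succeeds, use it for the remaining slides.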